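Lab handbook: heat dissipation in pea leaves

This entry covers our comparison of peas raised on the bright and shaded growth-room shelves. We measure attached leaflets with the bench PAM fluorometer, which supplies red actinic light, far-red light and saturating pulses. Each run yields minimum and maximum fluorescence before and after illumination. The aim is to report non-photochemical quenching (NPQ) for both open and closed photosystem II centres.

1. Measure the inert fluorescence standard with far-red on and off at the day's settings, and record g = on/off. Built-in far-red can make the measuring light stronger, which lifts Fo′ and can erase much of its small difference from Fo. Never substitute a leaflet, because far-red opens its centres. Run a non-fluorescent blank to reveal additive offsets.

2. Dark-adapt the plant and record Fo and Fm. Leave the clip in place, since all later signals are compared with these.

3. Induce quenching at several red intensities. Red light avoids chloroplast movement, which would alter the signal.

4. End each step with about ten seconds of far-red and read Fo′. Then take F′ immediately before a saturating pulse and Fm′ during it. Do not accept a software Fo′ computed from Fm′, as it presumes equal quenching in both states.

5. Pulse every 30 seconds for five minutes of recovery to collect further pairs as quenching declines.

6. Divide everything recorded under far-red by g, so that Fo′ and Fo share a scale. Omit this only if step 1 showed no change.

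7. Deduct a constant photosystem I contribution from all values, because it dilutes apparent quenching. It varies with detection band, so measure it or report a range around 30% of Fo.

8. Compute NPQclosed = Fm/Fm′ − 1 and NPQopen = (Fo/Fo′ − 1) × Fm/Fo. The final factor, at least five in healthy leaves, makes the two comparable.

9. Regress Fm/F′ − 1 on NPQclosed. Quenching can relax during reopening, but these pairs span under a second, with the open reading first. Leave out points under actinic light, where centres are partly closed. Fit leaflets individually, since photoinhibition and state transitions can shift intercepts.

10. Confirm that the slope matches NPQopen/NPQclosed and the intercept approaches Fm/Fo − 1. Roughly two-thirds is a plausible ratio in wild-type Arabidopsis, but peas may differ, so never use it as a conversion factor.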